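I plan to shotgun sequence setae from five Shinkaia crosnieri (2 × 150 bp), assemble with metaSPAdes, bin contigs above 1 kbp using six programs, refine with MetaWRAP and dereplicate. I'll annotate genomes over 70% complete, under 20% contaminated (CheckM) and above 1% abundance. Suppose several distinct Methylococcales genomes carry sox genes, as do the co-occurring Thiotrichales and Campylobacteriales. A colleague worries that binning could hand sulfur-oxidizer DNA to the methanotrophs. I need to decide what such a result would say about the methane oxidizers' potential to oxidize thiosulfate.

Let's start with what your colleague's scenario requires. A contig carrying sox genes from a sulfur oxidizer must resemble a methanotroph in composition and coverage closely enough to enter its bin. That can happen: contigs near 1 kbp carry weak signals, five animals give limited coverage contrast, and the six programs use overlapping evidence. CheckM wouldn't necessarily notice, because it counts marker genes, and a 20% contamination limit is generous.

Now we size that up. For one bin with one short sox contig, it would be a serious doubt. Here we need the mistake to recur in several distinct Methylococcales genomes. Above 1% abundance, ordinary sequencing depth should give many contigs long enough to bin reliably. Campylobacteriales are compositionally quite different, and although Thiotrichales are closer, repeated donation to separate methanotrophs is less likely than real carriage. Sulfur oxidation genes also move between lineages, so their presence in methanotrophs is biologically reasonable.

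We can confirm this with the same data. We look for sox genes on long contigs beside clearly Methylococcales genes, with matching coverage and read pairs supporting the joins. If their sequences also differ from the neighbouring sulfur oxidizers' copies, misbinning becomes very hard to sustain.

The other thing we ask is which genes are present. SoxYZ alone is a carrier and says little about thiosulfate oxidation, whereas soxXA, soxYZ and soxB together encode the core system. Without soxCD, we would expect partial oxidation leaving stored or released sulfur, remembering that an incomplete genome can simply be missing genes.

So, with that core set present, we should read the result as good evidence that several of these methane oxidizers have the genetic potential to oxidize thiosulfate, with misbinning an unlikely explanation for the overall pattern. Showing that they actually use it, or gain energy from it, would take expression data and activity measurements that distinguish them from their neighbours.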